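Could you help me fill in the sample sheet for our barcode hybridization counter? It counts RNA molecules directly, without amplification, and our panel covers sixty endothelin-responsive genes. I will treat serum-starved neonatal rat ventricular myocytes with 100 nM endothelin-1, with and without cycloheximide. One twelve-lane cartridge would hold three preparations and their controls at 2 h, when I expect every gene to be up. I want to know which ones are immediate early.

Book two cartridges, one for 1 h and one for 2 h. In these cells, cycloheximide reduces the induction of some transcripts by 20–80% at 1 h, while at 2 h there is no clear difference. That pattern is in the RNA itself, so even perfect counting at 2 h would miss it.

1. Load each cartridge with untreated, endothelin-only, cycloheximide-only and combined samples from your three independent preparations. Give 20 μM cycloheximide 10 minutes ahead of endothelin.
2. Normalize the counts and find when each gene first rises. Some rise only at 2 h, which is why that cartridge stays.
3. Mark as immediate early any gene that the drug alone induces over twice as strongly as endothelin does.
4. For the others, calculate the share of the endothelin response lost with the drug wherever the gene is induced. Treat a 20–80% loss as probable second phase, even after later recovery, and a greater loss with no drug-only effect as second phase.

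Add a gene from step 4 to your immediate early list only if it loses under 20% from its first rise onward.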